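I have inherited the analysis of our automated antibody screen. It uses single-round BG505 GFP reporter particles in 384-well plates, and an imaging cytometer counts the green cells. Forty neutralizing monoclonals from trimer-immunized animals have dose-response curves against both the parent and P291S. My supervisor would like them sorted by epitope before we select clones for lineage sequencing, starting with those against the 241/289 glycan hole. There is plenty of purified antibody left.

I cannot sort these by epitope from two curves each. Counting green cells still measures neutralization, and P291S blocks C3/V4 antibodies along with hole antibodies. Even a flat curve would fit either. The evidence for that overlap is narrow, so I need to find out whether it affects our collection.

The main job is a wider plate layout. I want the parent, S241N, P291S and T465N in separate wells, plus individual deletions of glycans 339, 363 and 392 and changes at 357–360 and 396. A reference hole antibody should still neutralize most of the C3/V4 mutants, and a broadly neutralizing antibody will expose global shifts in sensitivity.

My script will calculate 100 × parent IC50 / mutant IC50 and mark anything under 50%. If repeats wander nearly twofold, I will set the mark lower. Then I will read across each clone's whole row.

- If S241N is marked and the C3/V4 columns are mostly clear, I have a hole candidate. Fusion-peptide antibodies can look like this too.
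- If 357–360 or 396 is marked, I will start with the label "C3-region," because C3/V4 and C3/465 antibodies both use those positions.
- If that clone also needs glycans 339/392 and tolerates S241N, I will favor guinea pig-type C3/V4, whatever P291S does.
- If it instead loses activity on T465N and tolerates both hole knock-ins, I will pencil in C3/465. T465N can affect V1 and interface antibodies, and it has not been shown to separate the two C3 sites.
- If only P291S is marked, the epitope stays unresolved.

I will verify glycan dependence with separate mutants of the site's asparagine and its serine or threonine, expecting both to escape. Before sequencing, representative Fabs will go for negative-stain comparison with reference footprints. Competition in both directions can add support, but antibodies here can compete without clashing.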